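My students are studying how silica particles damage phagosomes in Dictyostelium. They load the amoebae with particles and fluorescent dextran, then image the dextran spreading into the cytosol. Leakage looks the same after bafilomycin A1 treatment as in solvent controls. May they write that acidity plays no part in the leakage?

They can say at most that strong acidification is unnecessary, since treated phagosomes may still become acidic enough to leak. Findings in other cells are mixed, so have them check the amoebae. Follow pHrodo-labelled particles throughout the experiment and divide the rise from baseline with bafilomycin by the rise with solvent. A positive ratio indicates leftover acidification. Then retest leakage with just enough ammonium chloride, continuously present, to prevent that rise, checking that dextran detection is unaffected. Persistent leakage at verified neutrality supports their claim. Reduced leakage could reflect pH, swelling or altered trafficking.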